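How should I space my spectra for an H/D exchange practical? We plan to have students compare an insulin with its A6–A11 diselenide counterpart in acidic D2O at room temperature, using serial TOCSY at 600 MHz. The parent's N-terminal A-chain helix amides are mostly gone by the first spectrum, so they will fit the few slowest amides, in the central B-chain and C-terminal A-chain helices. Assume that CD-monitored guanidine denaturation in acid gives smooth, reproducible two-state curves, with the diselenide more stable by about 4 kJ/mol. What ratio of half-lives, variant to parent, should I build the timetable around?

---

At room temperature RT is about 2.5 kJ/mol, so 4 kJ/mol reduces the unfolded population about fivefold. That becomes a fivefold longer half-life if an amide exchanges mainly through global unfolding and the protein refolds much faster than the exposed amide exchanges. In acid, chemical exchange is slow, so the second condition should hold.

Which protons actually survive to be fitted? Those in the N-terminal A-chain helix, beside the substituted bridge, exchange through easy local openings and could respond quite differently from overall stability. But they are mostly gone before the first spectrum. Could most of the benefit disappear from view with them? Their early loss shows that this helix opens while the other two stay protected, and it is the very helix that the diselenide anchors. CD sums all the helices, so steadying a loose one can shift a smooth, apparently two-state curve. The students' amides exchange only when the remaining core opens, which may have become hardly any more difficult. The 4 kJ/mol therefore probably overstates the global gain, and any larger slowing is likelier near the bridge.

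Stretching the variant's delays fivefold could then ruin the practical. If the rates are similar, spectra meant for one, two and three half-lives would fall near five, ten and fifteen, leaving students almost nothing to fit.

I would plan for a ratio near one, probably under two. Record both samples immediately, then on the same closely spaced schedule from a quarter of the parent's half-life to three half-lives. Keep a couple of late variant spectra in case the slowing proves large.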